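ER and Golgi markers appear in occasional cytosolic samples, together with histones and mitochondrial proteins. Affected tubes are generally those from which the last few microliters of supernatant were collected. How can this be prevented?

Stop collecting those last few microliters, because you are almost certainly drawing up some pellet. Histones, mitochondrial proteins and ER and Golgi markers appearing together point to cell debris, and the link with complete collection makes excessive lysis much less likely.

Take a fixed volume from every tube, about 80% of the supernatant, leaving at least 20 to 50 µL behind. Put the tubes in the rotor with their hinges outward so you know where the pellet is even when it is invisible. Pipette slowly from the opposite side, following the meniscus down with a P200. Do this promptly after the spin, as soft pellets loosen on standing, and use gentler braking if they look smeared. If you disturb one, return the liquid and spin again.

I'd also add a second spin as routine. After pelleting cells and nuclei at 500 to 1,000 g for 5 minutes, transfer the supernatant to a fresh tube and spin at 16,000 to 20,000 g for 10 minutes at 4°C, again leaving some behind. If you need cytosol free of small vesicles, use 100,000 g for 30 to 60 minutes. Do this before freezing or adding stronger detergent, since either can release organelle contents that will no longer pellet.

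To confirm the cause, collect the upper portion and the last few microliters separately from a spare sample, and blot equal volumes for histone H3, calnexin and a mitochondrial marker. They should be concentrated in the bottom portion. If the upper portion is still contaminated after a second spin, reduce the detergent concentration or homogenization, as organelles are probably being damaged too.

If yield is the concern, start with more cells or concentrate the clean supernatant. When you also need the pellet, remove and discard the leftover liquid, then wash the pellet once. Existing samples that have never been frozen may be rescued by respinning, but I'd replace contaminated frozen ones for quantitative work.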